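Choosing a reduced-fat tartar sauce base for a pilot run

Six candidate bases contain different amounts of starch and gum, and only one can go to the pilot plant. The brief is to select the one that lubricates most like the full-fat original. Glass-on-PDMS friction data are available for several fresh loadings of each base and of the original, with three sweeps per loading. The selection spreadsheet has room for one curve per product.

Likely problem: A single curve blends different stages of sauce breakdown. Thickened candidates may approach the original only after shearing, so omitting the opening sweep can send a poor match to the plant.

Remedy: Make three sheets, one per sweep number. In each, average across fresh loadings, speed by speed, and compare every candidate's gap from the original with the replicate scatter. Favor candidates that stay close on all three sheets, including the first. Record any that match only on later sheets as matching only after being worked.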